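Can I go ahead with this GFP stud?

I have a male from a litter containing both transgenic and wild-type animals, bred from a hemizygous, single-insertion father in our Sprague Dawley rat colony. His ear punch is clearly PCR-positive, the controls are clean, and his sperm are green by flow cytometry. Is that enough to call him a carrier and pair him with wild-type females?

An ear-punch band comes from whichever cells are in the tissue. In marmosets, these include blood cells acquired from littermates through a shared fetal circulation, so a non-carrier can test positive and may even have fluorescent sperm. Your male is a rat, and rat littermates do not normally share a circulation, so the band reflects his own genotype. Call him a carrier and set up the pairing without further tests. With one inherited hemizygous insertion, he should pass GFP to about half his pups, which you can genotype by ordinary ear punch.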